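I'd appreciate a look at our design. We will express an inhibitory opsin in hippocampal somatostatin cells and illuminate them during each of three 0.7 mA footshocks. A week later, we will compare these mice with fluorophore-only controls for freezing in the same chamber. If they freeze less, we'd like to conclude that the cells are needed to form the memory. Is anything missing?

You need a test with the light back on. Silencing these cells during shocks leaves mice with a fear association that emerges under repeated silencing, so your design could mistake stored fear for failed formation. Reports are not uniform across labs, and the effect hasn't been established below 2 mA or past two days, so check it under your conditions.

Add opsin mice shocked without light, and screen everyone before conditioning with 3 minutes off and 3 on. At recall, use the original light settings for 5 minutes off, 3 on and 2 off, in both the training chamber and a novel one, in counterbalanced order. The first 3 minutes in the training chamber supply your planned measure. Compare freezing under light with minutes four and five, since any increase may be small.

A reversible increase in either chamber, unique to light-trained opsin mice, shows stored fear, though not necessarily of the context. Write "consistent with impaired formation or consolidation" only if recall is low, both tests are flat, silencing worked and controls learned. Order the extra mice and set up the second chamber.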